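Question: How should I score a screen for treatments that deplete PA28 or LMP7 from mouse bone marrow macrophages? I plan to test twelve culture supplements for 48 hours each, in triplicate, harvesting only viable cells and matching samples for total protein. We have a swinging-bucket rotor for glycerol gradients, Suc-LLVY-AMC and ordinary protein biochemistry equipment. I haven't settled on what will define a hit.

Best answer: The usual concern is that toxic supplements will look like hits by leaving less material, but matching protein from viable cells takes care of that.

Think instead about the gap between wanting to know whether a protein is present and measuring whether a job gets done. Where several kinds of enzyme complex do the same job, one kind can disappear with little effect on the total. Cells may also fill a vacant position with a related subunit, so that the assay now measures the replacement.

Your job here would be peptide cleavage. Although PA28 strongly stimulates purified cores, macrophages lacking it can give an almost normal gradient peak. One untested explanation is that the peak comes mostly from particles activated by 19S caps. LMP7 has a replacement, standard β5, and its loss has been associated with lower, similar and higher cleavage in different preparations. Nobody knows why. If you select only low peaks, you could discard the very supplements you want.

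Define hits by blotting every sample for both PA28β and LMP7, using unfractionated lysate. Before screening, run wild-type, PA28-knockout and LMP7-knockout macrophages, because experience elsewhere is mixed and your preparation may behave differently. Separate equal protein on 20–40% glycerol gradients containing ATP and magnesium, at 280,000 g for 20 hours. Assay fractions with about 100 μM substrate for 30 minutes at 37°C, and divide each summed peak by the wild-type value. Let those controls and their scatter set any activity cutoff, and keep a supplement that depletes either band even when its peak looks normal.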